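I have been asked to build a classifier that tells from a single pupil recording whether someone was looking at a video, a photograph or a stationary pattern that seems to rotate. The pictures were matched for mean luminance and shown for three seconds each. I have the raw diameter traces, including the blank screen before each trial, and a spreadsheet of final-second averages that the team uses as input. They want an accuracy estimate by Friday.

First I will rescore every trial as mean diameter from onset to offset, minus its baseline. The spreadsheet treats two seconds as disposable light reflex, yet categories can separate by about 350-500 ms. An illusion can briefly constrict the pupil, which then recovers and resembles ordinary dilation. My second feature will be b from diameter = a + b × time over roughly 400-650 ms. That timing has thin support, so I will check it in training traces. Before claiming to decode perception, I need similar, contrast-matched patterns that look still.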